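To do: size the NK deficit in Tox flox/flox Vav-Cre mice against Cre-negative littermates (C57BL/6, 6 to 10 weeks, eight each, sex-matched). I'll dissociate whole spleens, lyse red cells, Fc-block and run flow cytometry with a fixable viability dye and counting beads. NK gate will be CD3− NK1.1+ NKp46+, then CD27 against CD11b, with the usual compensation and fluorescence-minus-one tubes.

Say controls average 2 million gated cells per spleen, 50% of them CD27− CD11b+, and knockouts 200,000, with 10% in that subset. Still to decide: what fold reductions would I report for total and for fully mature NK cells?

A tenfold smaller population is more exposed to contamination, so the identity of the remaining cells deserves a check. CD3 exclusion and the requirement for both NK1.1 and NKp46 remove nearly all T, NKT and myeloid cells, leaving ILC1s as the main candidate. At roughly a few percent of the control gate, these might number 50,000 to 100,000. If all persisted in knockouts, the conventional NK deficit would be about 13- to 19-fold. However, TOX also supports ILC development, and Vav-Cre deletes throughout haematopoiesis, so ILC1s should fall too. They are also mostly CD11b−, so they could dilute the mature percentage but would barely affect the absolute mature count.

Event numbers could also become limiting. Mature cells total 2,000,000 × 0.50 = 1,000,000 in controls and 200,000 × 0.10 = 20,000 in knockouts. In a spleen of roughly 50 to 100 million cells, acquiring one million live events yields about 200 to 400 mature knockout cells. The resulting counting error of 5 to 7% is negligible beside the effect.

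The figures to report are therefore a 10-fold reduction in total splenic CD3− NK1.1+ NKp46+ cells (90% fewer) and a 50-fold reduction in fully mature CD27− CD11b+ cells per spleen (98% fewer). The fall from 50% to 10% is a fivefold change in subset frequency, which multiplies with the tenfold total loss to give the mature deficit.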